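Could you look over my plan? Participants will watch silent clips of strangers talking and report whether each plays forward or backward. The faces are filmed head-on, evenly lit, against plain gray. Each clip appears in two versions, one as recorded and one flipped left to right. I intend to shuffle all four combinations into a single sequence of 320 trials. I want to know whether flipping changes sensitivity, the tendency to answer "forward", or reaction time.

A quick tally of correct answers on forward clips would confuse seeing the direction with simply liking the answer "forward", so you will need to separate the two. Your shuffled sequence, however, is fine.

Mixing becomes a concern when the second manipulation is conspicuous and looks abnormal, as an upside-down face does. Viewers may then link it with "backward" and be slowed by the switches, which calls for separate, counterbalanced blocks. Your flip is left to right. A mirrored stranger looks like an ordinary person, so there is no obvious change of condition and nothing that suggests either answer.

Go ahead with 80 trials per combination, freshly randomized for each participant, and take responses once the clip finishes. For each person and version, let H and F be the rates of "forward" answers to forward and backward clips. With z as the inverse cumulative normal, calculate d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. Run paired comparisons on these and on mean log reaction time, and test each c against zero.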